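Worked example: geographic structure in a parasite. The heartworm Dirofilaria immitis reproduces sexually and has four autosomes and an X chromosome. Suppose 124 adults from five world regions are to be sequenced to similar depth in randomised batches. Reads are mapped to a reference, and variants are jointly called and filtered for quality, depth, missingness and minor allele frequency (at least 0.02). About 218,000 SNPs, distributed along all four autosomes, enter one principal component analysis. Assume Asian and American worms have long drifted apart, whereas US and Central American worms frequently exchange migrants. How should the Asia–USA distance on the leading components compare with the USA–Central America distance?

The Asia–USA distance should be clearly larger, with US and Central American worms lying close together or overlapping. Long separation lets allele frequencies drift apart, whereas frequent migration keeps them similar.

Could one unusual region, such as a large inversion, dominate the pooled analysis instead? It would need to outweigh the combined signal from the rest of the genome, which is mainly a risk when overall structure is weak. Here, long drift has shifted frequencies along all four autosomes, which recombine and assort independently, so many thousands of the 218,000 SNPs reinforce the same split. The leading components should therefore reflect genome-wide history, separating Asia from a shared American cluster.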